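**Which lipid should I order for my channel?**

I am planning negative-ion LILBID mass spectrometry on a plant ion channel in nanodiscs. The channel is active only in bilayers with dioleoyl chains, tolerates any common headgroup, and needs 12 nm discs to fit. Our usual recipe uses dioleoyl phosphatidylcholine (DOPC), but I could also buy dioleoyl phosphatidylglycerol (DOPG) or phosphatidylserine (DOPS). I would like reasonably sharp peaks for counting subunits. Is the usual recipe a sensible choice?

**Best answer:** Yes, it is.

Changing the headgroup pays off when a crowded spectrum comes from a protein that can live in dimyristoyl lipids. In empty discs in negative-ion mode, dimyristoyl phosphatidylglycerol leaves around half as many lipids on the scaffold as dimyristoyl phosphatidylcholine, and the peaks are correspondingly narrower.

Your channel requires dioleoyl chains, and with those the advantage disappears. Going by peak width, empty 12 nm discs of DOPC, DOPG and DOPS all leave about 20 lipids per scaffold monomer. The anionic lipids are neither stickier nor cleaner, so buying them offers no expected gain in resolution. Shortening the chains would cost you the channel's activity.

Prepare the sample as you normally would. Check for a uniform disc population by size exclusion, and run empty discs alongside, where scaffold trimers or tetramers would warn of poor assembly. Raise the laser energy until scaffold monomers with lipid adducts appear, then leave it there for all samples. Confirm that the reconstituted channel is active.

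Order DOPC and use your existing recipe.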